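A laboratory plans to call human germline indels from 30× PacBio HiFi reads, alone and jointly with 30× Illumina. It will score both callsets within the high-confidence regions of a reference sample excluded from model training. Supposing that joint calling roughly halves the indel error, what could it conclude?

Model answer. Memorisation of the answers is not a concern, since the model never trained on this sample.

A second data source is being added to one that is already good, which can backfire when the newcomer contradicts correct evidence. Thus 10× R9.4.1 Nanopore can triple the error of 30× Illumina, harming indels most. That effect, however, depends on noisy added reads. These are deep, accurate Illumina reads, which supply dependable support where HiFi is uncertain.

The laboratory could take the result at face value: combining improves indel calls in the regions scored, with this caller and these depths. Experience with joint calling is mixed across laboratories, so a local check matters, but the planned comparison is that check. It should adopt the joint indel calls.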